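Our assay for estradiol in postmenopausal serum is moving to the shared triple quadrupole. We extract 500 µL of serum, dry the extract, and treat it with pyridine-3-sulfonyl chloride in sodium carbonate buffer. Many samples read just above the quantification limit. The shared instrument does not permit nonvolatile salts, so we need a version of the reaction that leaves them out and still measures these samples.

1. Add the sulfonyl chloride and quinuclidine free base in acetonitrile to the dried extract. Quinuclidine yields about as much as carbonate. The customary catalyst, 4-dimethylaminopyridine (DMAP), loses over half the product with this reagent and about a third with dansyl chloride.
2. Supply enough base to neutralize the released HCl. Add another equivalent for a hydrochloride reagent, which brings its own acid.
3. Begin at 60 °C for 15 minutes. These are dansylation conditions, so vary time and base concentration in replicate spiked extracts until the signal plateaus.
4. Derivatize equal amounts of estradiol in carbonate, because even a poor reaction can plateau. Desalt both sets identically before injection.
5. Calculate 100 × (product area with quinuclidine)/(product area with carbonate), aiming for about 100%. Use absolute areas, since a co-derivatized internal standard hides losses. Always run this check, as the supporting evidence is limited.
6. Divert early-eluting base to waste to protect the source, and establish the quantification limit in serum.
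7. Reconsider the base whenever the reagent changes. DMAP does work with the activated aryl fluoride MPDNP-F.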